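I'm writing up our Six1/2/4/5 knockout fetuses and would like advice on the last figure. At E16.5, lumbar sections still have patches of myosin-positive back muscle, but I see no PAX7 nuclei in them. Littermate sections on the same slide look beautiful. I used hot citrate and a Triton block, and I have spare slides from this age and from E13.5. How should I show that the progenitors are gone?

Hold that claim, because your mutants may have progenitors with too little PAX7 for a stain validated on littermates. On neighboring mutant back sections at both ages, try citrate, acetone and both, with no-primary controls. Use acetone at −20°C for 10 minutes and air-dry for 10 minutes before blocking. Its benefit is not well established, so let specific mutant nuclear signal decide, then restain both genotypes that way. Trust the zero only if younger mutant cells become visible and MYOD, myogenin or lineage labeling supports the loss.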